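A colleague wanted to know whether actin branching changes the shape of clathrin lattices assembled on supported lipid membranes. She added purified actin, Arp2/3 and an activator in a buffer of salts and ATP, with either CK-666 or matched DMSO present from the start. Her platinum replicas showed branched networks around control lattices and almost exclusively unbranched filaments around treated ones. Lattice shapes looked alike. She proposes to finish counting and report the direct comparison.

Her comparison is appropriate. An unchanged shape after CK-666 can mislead when living cells are dosed in 2–10% serum, because a great deal of branched actin survives under those conditions. Whether serum inactivates the compound or stimulates Arp2/3 in the cells is unsettled. This reaction, however, consists of purified components in a defined buffer. It contains no serum to act by either route, and her images already show that the branches are gone. There is no reason to change the incubation or add a starvation control.

She should go ahead as planned. She can code the images to hide the treatment, classify lattices as flat, domed or spherical, and measure their areas. She should then compare drug with DMSO, treating independent membrane preparations as the replicates and giving a confidence interval for each difference. The leftover unbranched filaments are expected, since actin can polymerize without Arp2/3.

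If the counts bear out her impression, she can report that suppressing branching had no detectable effect on lattice shape in this reconstituted system.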